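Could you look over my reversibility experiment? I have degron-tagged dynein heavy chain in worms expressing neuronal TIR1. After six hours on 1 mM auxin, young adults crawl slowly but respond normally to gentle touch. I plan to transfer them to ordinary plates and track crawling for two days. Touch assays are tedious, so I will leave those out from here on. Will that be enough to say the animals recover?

Keep the touch assay. Its normal score may only mean that touch takes more than six hours to fail. Dynein could remain scarce long after transfer, so touch could decline just as crawling improves.

First, find when each behaviour falls on continuous auxin. Cover roughly 1 to 24 hours in young adults, with staggered starts so that all are tested at the same age. Timings from larvae may not carry over.

Next, measure dynein after your pulse, and count every hour it stays low as depletion. If that total passes the onset time for touch, a late defect is plausible. If dynein rebounds quickly, it is less likely. Use the shortest pulse that slows crawling.

Then score both behaviours 0, 24 and 48 hours after transfer beside age-matched controls, including untreated tagged worms with and without TIR1 to detect leak. Report recovery separately for each behaviour. Should touch fail while dynein is still reduced, call it a delayed defect and leave open whether it is permanent.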